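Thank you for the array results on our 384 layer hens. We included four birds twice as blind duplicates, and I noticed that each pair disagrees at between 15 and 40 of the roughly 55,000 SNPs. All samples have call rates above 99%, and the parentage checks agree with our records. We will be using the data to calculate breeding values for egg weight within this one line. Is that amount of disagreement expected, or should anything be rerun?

Yes, that amount of disagreement is expected, and nothing needs rerunning. Between 15 and 40 differences in 55,000 SNPs is 0.03 to 0.07%, so every pair agrees at more than 99.9% of markers, which is normal for a good array run. A sample mix-up would produce thousands of differences. Your call rates and parentage checks support the same conclusion, and errors this rare will have no practical effect on the egg weight breeding values.

Before the analysis, keep just one record for each duplicated bird, choosing the one with the higher call rate, so that no hen is counted twice. Then apply your usual marker filters, typically a SNP call rate of at least 95% and a minor allele frequency of at least 0.01, and go ahead. Quite a few markers may drop out at the frequency step, simply because many array SNPs don't vary within a single layer line.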